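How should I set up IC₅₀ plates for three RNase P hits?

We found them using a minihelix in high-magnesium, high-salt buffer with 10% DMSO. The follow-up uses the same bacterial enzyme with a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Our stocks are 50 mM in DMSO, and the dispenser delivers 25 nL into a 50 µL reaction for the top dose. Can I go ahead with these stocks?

Work out the final solvent level first: 100 × 25 nL / 50,000 nL is 0.05% DMSO, so your stocks are fine. Trouble arises when a screening level such as 10% is carried into a pre-tRNA assay with less magnesium and salt, where cleavage can suffer at around 1 to 2%. Your dispensing volume puts you far below that, leaving no reason to redissolve anything in PEG 200. Run your usual dilution series down from 25 µM, match DMSO across the dose and vehicle wells, include a solvent-free control, and fit the initial rates.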